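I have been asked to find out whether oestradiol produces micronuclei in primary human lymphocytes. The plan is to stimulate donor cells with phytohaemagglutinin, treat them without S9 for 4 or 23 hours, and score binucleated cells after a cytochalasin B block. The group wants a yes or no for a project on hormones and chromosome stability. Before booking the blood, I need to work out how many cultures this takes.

I will need more than the plan allows. In TK6 cells, oestradiol is negative after both of those exposures, yet positive from 40 µM upwards after 48 hours, each followed by 23 hours in cytochalasin B. Whether lymphocytes do the same is an open question, so I should let them show me which timing they need.

First, I will split each donor's stimulated cells between vehicle and 40, 50 and 60 µM oestradiol, with a positive control alongside.

Second, and most important, I will run those treatments on three schedules:

- One set gets 23 hours of exposure and 23 hours of recovery.
- Another gets 48 hours of exposure and 23 hours of recovery.
- The last gets 23 hours of exposure and 48 hours of recovery.

The two longer schedules both finish at 71 hours, which lets me separate more time with the hormone from simply more time to divide.

Third, I will wash out the oestradiol when each exposure ends and have cytochalasin B present only for the final 23 hours. In the last set, that means waiting 25 hours after the wash.

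Fourth, I will count parallel cultures without cytochalasin B. Doublings are log2(final count/starting count), and I want treated cultures to manage more than about half the vehicle's doublings.

Finally, I will score coded slides against each schedule's own vehicle. If only 48 + 23 is positive, we lengthen the exposure. If both longer schedules are positive and 23 + 23 is not, harvesting later is enough. If 23 + 23 is positive, these cells need no extension for oestradiol. If nothing is positive, I verify the assay's sensitivity before adopting any extra arm.

I will book enough blood for all three schedules and withhold the yes or no until they are scored.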